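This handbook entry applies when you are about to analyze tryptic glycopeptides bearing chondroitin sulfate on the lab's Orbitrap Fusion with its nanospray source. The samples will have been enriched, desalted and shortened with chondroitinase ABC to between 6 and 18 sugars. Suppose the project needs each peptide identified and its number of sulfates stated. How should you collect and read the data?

1. Acquire one positive-mode run with high-resolution MS1 and HCD. Although sulfates are fragile, they largely survive this source, so you need not begin with negative mode.
2. Use HCD to establish the peptide. Require three or more b/y ions, m/z 214.09 and 362.11, and bare peptide or linker fragments.
3. Count sulfates from the precursor, because collisions remove many of them after that mass is recorded. Fit the added mass to 993.2809 + 379.1115k + 79.9568s Da, within 10 ppm of the precursor. The hexasaccharide has k = 0, each further disaccharide adds one, and s is the count.
4. Reduce s by one if a fragment lies 212.0086 Da above the bare peptide. This marks phosphorylated xylose, and phosphate passes for sulfate at that tolerance.
5. Overlay traces of precursors differing by 79.9568 Da, since natural variation can conceal some source loss. A minor or separately eluting lighter form passes. Otherwise, rerun more gently. An unchanged proportion also passes, while a drop means you should retain the gentler settings.
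6. Report passing counts as measured, and label the rest as minimums.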